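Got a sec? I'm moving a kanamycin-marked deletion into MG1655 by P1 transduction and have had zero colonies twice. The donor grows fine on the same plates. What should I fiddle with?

I'd check the P1 lysate first, since low titre is a common cause and donor growth tells you nothing about it. Spot dilutions on an MG1655 lawn in soft agar with 5 mM CaCl₂. You want around 10⁹ to 10¹⁰ PFU/mL. If it's weak, infect early-log donor in LB with 5 mM CaCl₂ and 0.2% glucose, without kanamycin, and shake until it clears, usually in one to three hours. Treat with chloroform, spin, and avoid carrying any chloroform into the transduction.

Next come adsorption and phage killing. Resuspend an overnight recipient culture in half its volume of 10 mM MgSO₄ and 5 mM CaCl₂. Mix 100 µL portions with 1, 10 and 100 µL of lysate, because too much phage kills your transductants. After 20–30 minutes at 37 °C without shaking, add 1 mL LB and 200 µL of 1 M sodium citrate to stop reinfection.

Give them 60–90 minutes shaking at 37 °C, since kanamycin resistance needs time to be expressed. Spin down and plate everything on 25–30 µg/mL kanamycin with 5 mM citrate. An established donor can tolerate a dose that fresh transductants struggle with. Keep the plates for two days.

Run cells-only and lysate-only controls, plus a proven lysate carrying an unrelated kanamycin marker. If that also fails, the problem is your procedure or recipient. If it works and yours fails despite a good titre, confirm the donor's deletion by PCR. The gene could also be essential under your conditions, with the donor surviving through a suppressor or duplication. Test that by transducing into MG1655 carrying a complementing plasmid. If your donor isn't K-12, restriction could be the barrier, and rebuilding the deletion by lambda Red is a good fallback.

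Once you get colonies, restreak twice on citrate plates to clear the phage, then check both junctions and loss of the wild-type gene.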